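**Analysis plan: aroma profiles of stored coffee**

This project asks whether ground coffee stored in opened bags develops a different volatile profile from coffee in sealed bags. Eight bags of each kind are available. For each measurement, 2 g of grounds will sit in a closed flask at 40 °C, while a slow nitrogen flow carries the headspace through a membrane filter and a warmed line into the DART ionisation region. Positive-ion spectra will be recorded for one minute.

**Sample introduction.** The vapour will be admitted directly, following normal headspace practice. Inlet contamination by particles arises when powders or brittle plant pieces sit in the hot gas jet, and those samples benefit from being clamped in a folded filter-paper cone. Here the grounds remain in the flask and only filtered gas reaches the source. No solid can be scorched by the jet or blown into the inlet, so no cone will be used.

**Acquisition.** Bags will be measured in random order, with three portions from each. Equilibration time, nitrogen flow and source settings will remain fixed. An empty flask will be run at the start and between bags, and the line will be purged until the background returns.

**Comparison.** Spectra will be averaged over the recording, corrected for the blank and normalised to total signal. Portions will then be averaged so that the bag is the unit of analysis. Profiles will be displayed by principal component analysis and compared by a permutation test on the storage labels. Compound assignments based on mass alone will be reported as tentative.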